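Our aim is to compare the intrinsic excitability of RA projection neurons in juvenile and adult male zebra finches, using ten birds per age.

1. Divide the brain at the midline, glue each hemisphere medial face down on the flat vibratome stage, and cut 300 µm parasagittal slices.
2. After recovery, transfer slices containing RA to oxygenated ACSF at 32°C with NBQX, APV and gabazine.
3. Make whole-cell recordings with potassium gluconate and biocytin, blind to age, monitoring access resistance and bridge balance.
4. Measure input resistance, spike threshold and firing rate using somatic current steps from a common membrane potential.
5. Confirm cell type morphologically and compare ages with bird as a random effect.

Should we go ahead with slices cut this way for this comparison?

RA lies well away from the midline in the caudal arcopallium, so dividing the brain and gluing the medial face should leave it intact. Cyanoacrylate can damage the tissue it touches, and the last slice above the stage is usually lost, but neither should reach RA. The flat medial surface also gives a reproducible cutting plane at both ages.

My main question is whether that plane could injure one age more than the other. Cutting dendrites tends to raise input resistance, and cutting an axon near its initial segment can shift threshold. However, RA projection neurons have fairly compact dendrites that spread in many directions, so I see no special angle that would preserve them much better. A 300 µm slice will trim some branches, but should retain much of the arbor and the proximal axon of cells below the surface. Badly truncated cells should be apparent in the fills already planned.

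The plane would matter more if the experiment needed long stretches of the HVC or LMAN pathways. Here the stimulus is somatic current, and NBQX, APV and gabazine block fast synaptic input anyway. Those drugs may also remove some standing receptor conductance, perhaps unequally across ages, but excluding it fits the aim of measuring intrinsic properties.

I also considered the pipette solution. Gluconate creates a junction potential and weakly binds calcium, while dialysis with a biocytin solution can alter firing and afterhyperpolarizations. The voltage offset will be shared by both groups, and I have no particular reason to expect the other effects to create an age difference. Heavier adult myelination may make patching harder and give some hint of age, but another plane would not cure that, and access resistance and bridge balance are already monitored.

I am confident that this preparation suits the comparison. Go ahead with the 300 µm parasagittal slices as outlined.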